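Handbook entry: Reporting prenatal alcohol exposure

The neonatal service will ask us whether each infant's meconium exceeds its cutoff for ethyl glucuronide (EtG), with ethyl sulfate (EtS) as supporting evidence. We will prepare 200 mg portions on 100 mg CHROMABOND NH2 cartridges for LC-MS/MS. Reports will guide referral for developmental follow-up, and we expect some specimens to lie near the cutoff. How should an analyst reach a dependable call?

A borderline call depends on a clean extract. Avoid eluting with ammonia in methanol, which works for standards but leaves large interferences from meconium.

1. Homogenize with deuterated standards in 0.5 mL methanol. Remove lipids into 1 mL hexane, then add 1 mL acetonitrile to the remainder and centrifuge.
2. Pass hexane, the hexane extract and dichloromethane through the cartridge, since the established performance includes these steps. Use 1 mL for every cartridge solvent.
3. Recondition with methanol, then 1% aqueous formic acid. Load the supernatant, rinse with methanol, and dry for 3 minutes.
4. Collect EtS in 5:95 ammonium hydroxide (25%)/acetonitrile. Practical experience is that EtG and impurities stay behind.
5. Wash with 1% formic acid in methanol, then methanol, to send impurities to waste. Dry for 3 minutes.
6. Collect EtG separately in 3% methanolic formic acid.
7. Evaporate separately, because wet mixing forms ammonium formate, which may reduce signal. Combine in 100 µL of 0.1% aqueous formic acid.
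8. Since matrix effects can still exceed 20%, make the cutoff call against calibrators prepared in meconium.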